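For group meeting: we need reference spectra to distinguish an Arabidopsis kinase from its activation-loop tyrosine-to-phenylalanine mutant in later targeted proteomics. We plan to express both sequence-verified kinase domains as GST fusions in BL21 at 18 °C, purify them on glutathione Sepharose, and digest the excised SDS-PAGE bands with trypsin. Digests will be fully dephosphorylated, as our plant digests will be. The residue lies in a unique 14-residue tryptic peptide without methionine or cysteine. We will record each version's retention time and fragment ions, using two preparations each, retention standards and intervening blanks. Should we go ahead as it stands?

The first thing we should consider is that an active kinase can phosphorylate its own activation loop in BL21, while the mutant may do so differently. That could leave us comparing different modification states, but we are fully dephosphorylating both digests, just as we will the plant material. Because that step follows trypsin, a phosphate beside a cleavage site could still cause some missed cleavage. It would matter if we were calibrating amounts. For reference spectra we only need enough correctly cut peptide, and a purified band should supply plenty, even if the mutant is less soluble.

A less obvious worry is that tyrosine and phenylalanine differ by exactly one oxygen, so oxidised mutant peptide could have the wild-type precursor mass. Gel handling readily oxidises methionine and cysteine, but our peptide contains neither. Tryptophan, if present, would carry the extra oxygen at a different position in the fragment series. Hydroxylation of the phenylalanine itself should be a trace reaction under ordinary handling, far too small to be mistaken for the main species in a purified preparation.

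Could the two versions simply be too similar to tell apart? The 16 dalton difference separates doubly charged precursors by eight mass-to-charge units and triply charged ones by just over five, comfortably outside a normal targeted isolation window. Fragments spanning the substitution will shift as well, and the phenylalanine version should elute later. Fourteen residues is a convenient length, and the sequence is unique, so conserved loops in related kinases are no obstacle.

Finally, the references must transfer to plant samples. Once trypsin has released the peptide, neither GST nor the bacterial host affects how it fragments. Plant matrix may move its retention time, which our standards account for, while the blanks and duplicate preparations would expose carryover or a one-off artefact.

We can be quite confident that this will give us two usable, distinguishable references, so we should go ahead as it stands.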